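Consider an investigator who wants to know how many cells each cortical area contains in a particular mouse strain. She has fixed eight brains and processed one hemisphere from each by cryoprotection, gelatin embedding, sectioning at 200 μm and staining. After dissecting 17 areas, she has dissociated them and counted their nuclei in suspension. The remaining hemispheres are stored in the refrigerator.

Regional counts come from tissue that has been cut, trimmed and moved many times, with an opportunity for unseen loss at every step. Their sum can fall 25-30% below the intact count even when suspensions are never washed. Neither complete collection of visible fragments nor reproducible aliquots establishes recovery.

The stored hemispheres provide the necessary reference. Dissect each cortex whole, matching the sectioned side's outer boundaries and treatment of white matter, and count its nuclei. For each animal, calculate

F = intact total / sum of regional counts.

Multiply that animal's regional counts by F before averaging, and publish the raw counts and factors alongside them. Confirm that factors are similar among animals and that intact totals agree with independent counts of the same structure.

The correction assumes hemispheric symmetry and proportionally equal loss among regions and cell types. Where no control survives, a comparable preparation may be multiplied by about 1.4, allowing at least 1.25-1.6. This borrowed value has a narrow evidential basis, and results using it must be labeled as estimates.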